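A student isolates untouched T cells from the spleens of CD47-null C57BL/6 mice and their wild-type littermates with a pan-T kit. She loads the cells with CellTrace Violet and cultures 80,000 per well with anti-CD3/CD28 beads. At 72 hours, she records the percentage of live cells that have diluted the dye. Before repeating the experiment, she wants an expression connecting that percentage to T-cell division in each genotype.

Each histogram pools whatever survived depletion and culture. Immature NK cells lacking CD49b, CD11b and B220 survive cocktails aimed at those markers. If contaminants form fraction f at harvest, then

observed divided fraction = (1 − f) × T + f × C,

where T and C are the T-cell and contaminant divided fractions. CD47 loss increases both NK carryover and NK division, so the observation can shift while T stays constant. Therefore, stain both genotypes for CD3, CD4, CD8 and NK1.1 before labeling and at harvest. Read T directly from NK1.1-negative CD4+ and CD8+ cells. The bias is not well quantified, so compare gated with ungated values.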